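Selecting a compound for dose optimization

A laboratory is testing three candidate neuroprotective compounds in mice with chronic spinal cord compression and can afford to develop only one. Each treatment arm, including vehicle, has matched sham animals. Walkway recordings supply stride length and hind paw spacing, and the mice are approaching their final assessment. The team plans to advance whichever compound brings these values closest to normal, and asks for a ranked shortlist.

The shortlist requires a separate measure of motor capacity. A compound may protect motor pathways while increasing pain sensitivity, and sore mice may adopt a short, broad gait. Selection on footprints could therefore discard the best motor protectant and promote a simple painkiller.

Rank the arms by swim speed and rotarod latency, each relative to matched shams. Water unloads the paws; keep it at 25–30°C and calculate distance over time from uninterrupted swims without wall contact. Confine all rotarod work to the endpoint, as a precaution against exercise altering the disease. If every sham reaches the time limit, use sham swim speeds to look for underlying differences.

Alongside the remaining walkway sessions, count withdrawals to ten touches per paw with a 0.4 g filament and average three tail flick latencies. Present capacity, pain and gait in separate columns. An arm with poor gait, strong performance and hypersensitivity remains a motor candidate, with pain recorded as a liability. Support for guarding is still indirect, so see whether a non-sedating analgesic improves that arm's gait before committing funds.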